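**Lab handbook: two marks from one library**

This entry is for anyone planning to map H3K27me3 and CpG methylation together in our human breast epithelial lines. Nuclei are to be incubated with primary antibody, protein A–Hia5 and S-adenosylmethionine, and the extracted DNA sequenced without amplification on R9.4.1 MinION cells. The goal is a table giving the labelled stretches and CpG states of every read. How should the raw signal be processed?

1. **Call CpGs with nanopolish or nanoHiMe.** Megalodon's all-context model is tempting because it reports both marks. However, added 6mA shifts the current, and on amplified DNA labelled with Hia5 in vitro its single-read CpG calls are scarcely better than chance. The other two lose little.
2. **Keep only confident calls.** Log-likelihood ratios ≥ 1.5 are methylated, and those ≤ −1.5 are unmethylated. Intermediate values are ambiguous and stay uncalled.
3. **Record 6mA with nanoHiMe in 50-bp windows.** It cannot resolve individual adenines.
4. **Vet any other caller alongside nanopolish.** Run both on labelled and IgG reads against one bisulfite reference, at the same CpGs inside and outside peaks. This separates label effects from general caller differences.
5. **Test single reads too.** Use amplicons treated with M.SssI, Hia5, both or neither, since good averages can hide bad calls.
6. **Decide from the controls.** Accept a caller that performs about equally with and without the label. Switch if it falls behind nanopolish only where 6mA is present.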